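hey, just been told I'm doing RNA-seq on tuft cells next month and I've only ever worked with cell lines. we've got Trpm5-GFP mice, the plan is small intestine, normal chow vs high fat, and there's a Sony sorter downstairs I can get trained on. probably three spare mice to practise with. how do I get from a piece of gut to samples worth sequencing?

Strip the epithelium, dissociate it and sort straight into lysis buffer. Take the same 10 cm segment each time, open it, rinse, and incubate in PBS with 30 mM EDTA for 20 minutes on ice, then 10 at 37°C. Shake off the epithelium, digest for about 10 minutes with dispase and DNase, filter and keep cold.

Using a 100 micron chip, sort live, single, EpCAM-positive, CD45-negative, GFP-positive cells (roughly 0.5% of epithelium). Aim for 2,000 to 5,000 for a low-input kit, with five or six mice per diet and both diets on every sort day.

Book training now and borrow a GFP-negative control. Use one practice mouse for viability, one for sorting and Dclk1 qPCR, and one for a full rehearsal with RNA quality checks. Work quickly, as gut cells die fast.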